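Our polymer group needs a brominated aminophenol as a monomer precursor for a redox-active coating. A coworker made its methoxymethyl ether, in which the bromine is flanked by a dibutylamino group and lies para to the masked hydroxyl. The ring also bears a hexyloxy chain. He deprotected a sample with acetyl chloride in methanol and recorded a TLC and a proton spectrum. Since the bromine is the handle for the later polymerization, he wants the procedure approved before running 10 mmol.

Acetyl chloride in methanol is a standard source of HCl, but on such an electron-rich ring HCl can strip off bromine and put chlorine in its place. Either impurity could cap his polymer chains. His checks could also miss the chloride, which has the same aromatic splitting and may run with the product on TLC.

He should use acetyl bromide. The likely problem is reversible loss of bromine in acid, and when bromide is the only halide, the Br₂ released can rebuild the desired compound.

For each millimole, he should use 10 mL of dry methanol, chill the solution to −60 °C, and slowly add 0.30 mL of acetyl bromide, which reacts exothermically. Chloride salts and electron-rich scavengers must stay out. After 30 minutes cold and roughly 12 hours at room temperature, he should confirm conversion, evaporate directly to the hydrobromide, and measure its salt content by halide analysis.

The method's scope is largely untested. Approval should await a small run, checked by LC-MS for ions 44 (chloride) and 78 (debrominated) units below the product's ⁷⁹Br ion.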